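A memory researcher might naturally assume that remembered dots drift toward four points in a shape, one per quadrant. Fitting four duly returns four, although the attracting regions can be more numerous and lie elsewhere. When the number of categories is dictated, estimates shift to represent things that should have been kept apart.

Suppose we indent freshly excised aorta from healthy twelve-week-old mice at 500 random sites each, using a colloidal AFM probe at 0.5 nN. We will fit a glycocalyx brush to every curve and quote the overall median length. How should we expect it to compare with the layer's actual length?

This plan dictates a count as well, by allowing just one kind of site.

- The preset points correspond to a single, everywhere-coated surface.
- The merged regions correspond to covered and bare endothelium.
- The misplaced point corresponds to the pooled length.

Expect an underestimate. That direction is particular to this system: bare cells often stiffen with depth, so they mimic a short brush on a stiff cell.

The existing curves can reveal the missing category, provided that we classify before interpreting. Fit a two-component Gaussian mixture to log length and log deep modulus. Since two is also an imposed count, confirm that the clusters are distinct and form patches. Then quote coverage as the proportion of long, soft sites, and length as the geometric mean of those sites alone.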